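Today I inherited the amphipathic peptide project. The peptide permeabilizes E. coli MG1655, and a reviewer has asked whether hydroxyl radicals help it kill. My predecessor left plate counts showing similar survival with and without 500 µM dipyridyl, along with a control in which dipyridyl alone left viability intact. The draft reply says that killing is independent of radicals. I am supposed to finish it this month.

The draft assumes that dipyridyl suppressed radicals in peptide-treated cells, but nobody measured that. The chelator-only control cannot tell me. An otherwise harmless dose can raise the radical signal, DNA breakage and death when combined with a membrane-active agent. Flat survival might even hide protection offset by harm, although that is only an inference. Dipyridyl does protect against some such agents, so I have to check ours.

I need solvent and peptide at 0, 250 and 500 µM dipyridyl, from at least three independent cultures. Every condition gets plated and read by flow cytometry with hydroxyphenyl fluorescein, alongside unstained controls. At each dose I will calculate log10(solvent CFU / peptide CFU).

If fluorescence and killing both drop, radicals may contribute. If fluorescence reaches baseline and killing continues, they are probably dispensable. If fluorescence holds or climbs, the test settles nothing.

Whatever happens, I will compare both readouts with and without oxygen, omitting chelator and using anaerobic starters, purged medium and an obligate aerobe that must fail to grow. Meanwhile, our reply should say "unresolved."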